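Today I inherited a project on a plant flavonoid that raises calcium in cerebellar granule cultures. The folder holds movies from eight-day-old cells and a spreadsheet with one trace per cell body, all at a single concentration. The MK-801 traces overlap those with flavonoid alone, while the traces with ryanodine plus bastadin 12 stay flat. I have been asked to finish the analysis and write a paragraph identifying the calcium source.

A quick verdict of "stores only" would turn a finding about somata into a claim about whole neurons. Somata are full of stores, but NMDA receptors sit largely on dendrites, which this spreadsheet omits. I could be missing a lot of influx.

I'll reopen the movies and mask somata, neurites, and everything cellular using fixed rules on baseline frames. I want background-subtracted ΔF/F₀ for each near one and five minutes.

Then I need fresh cultures, with NMDA to check each mask. I'll run vehicle and a concentration range with neither treatment, MK-801, store blockade, and both, since somata might reveal MK-801 sensitivity only at higher doses.

The dendritic explanation is unproven, so quiet neurites wouldn't satisfy me. My deciding test is ten minutes of ⁴⁵Ca with flavonoid, followed by an ice-cold calcium-free wash with 2 mM EGTA, lysis, and counting. I'll compare flavonoid minus vehicle against flavonoid with MK-801 minus MK-801 alone.

Until then, my paragraph will say that the somatic rise requires stores and that NMDA receptor involvement remains open.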